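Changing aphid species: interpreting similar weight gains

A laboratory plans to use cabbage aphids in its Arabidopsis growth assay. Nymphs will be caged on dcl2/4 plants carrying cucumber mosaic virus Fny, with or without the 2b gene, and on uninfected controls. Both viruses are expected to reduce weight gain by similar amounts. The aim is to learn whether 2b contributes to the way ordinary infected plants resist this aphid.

What can go wrong: Similar weights can conceal opposite feeding behavior. Myzus persicae US1L is deterred by intact virus in Col-0, but in dcl2/4 only the deletion virus deters it, although both stunt it. Cabbage aphids need their own check.

How to check: Raise Col-0 beside dcl2/4, with mocks and both viruses in each, and measure virus levels. Follow at least 24 day-old nymphs per group for five days, expressing growth as ln(final weight/initial weight) per day. Confirm that infected Col-0 slows this species at all.

Next, rehouse all groups on healthy Col-0. Recovery means that their growth rate returns to that of aphids moved from mocks of the same genotype. Also wire about 15 adults per group for 12-hour electrical penetration graphs, and compare phloem ingestion time with mocks.

How to decide: Different recovery after intact virus in the two hosts disqualifies that mutant infection as a stand-in. Matching recovery still needs matching feeding. Draw conclusions about 2b only from treatments that behave like intact virus in Col-0.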